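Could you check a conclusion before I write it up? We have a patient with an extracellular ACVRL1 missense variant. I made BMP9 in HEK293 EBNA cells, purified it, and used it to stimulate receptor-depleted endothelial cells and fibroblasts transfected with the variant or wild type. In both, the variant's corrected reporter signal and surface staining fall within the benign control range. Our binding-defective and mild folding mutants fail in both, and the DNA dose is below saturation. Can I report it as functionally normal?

Readings like these arise when the transfected cell folds a receptor, delivers it to the surface and responds through it. They can mislead when that cell is a protein-production line, which may make a defective variant look healthy, possibly through better folding. Your HEK293 EBNA cells, however, supplied only the ligand. The receptor itself was made and tested in disease-relevant endothelium and an unrelated non-production host, and both detected your mild folding mutant. Go ahead and report the variant as functionally normal in these assays, giving the cell types and control ranges.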